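What comes along with a borrowed number? I've been reading about CT software that corrects X-ray measurements for body size as though the material were iodine. Calcium's signature shifts less with size, so it gets overcorrected and its concentration comes out wrong.

Then there are rat pups, whose slow brain waves reverse sign deeper than adults' because their middle-layer currents are immature. Adult landmarks put the reversal too near the surface. Each number silently describes the subject it was measured on, which bears on my next job.

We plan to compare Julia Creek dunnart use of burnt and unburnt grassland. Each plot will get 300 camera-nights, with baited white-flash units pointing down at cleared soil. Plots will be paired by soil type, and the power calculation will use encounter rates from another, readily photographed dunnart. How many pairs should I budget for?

My calculation imports another species' behaviour and will predict its yield. That other dunnart is my iodine, or my adult rat. I could budget too little and mistake empty records for unused habitat.

These cameras can largely miss Julia Creek dunnarts despite ample bycatch, managing about a tenth of the nightly box-trap rate. Most occupied plots might score zero, so correcting the number alone may leave an unaffordable design.

Since findings vary between groups, I'll first alternate both methods on occupied grids, with camera bait out during trapping. I'll put this species' independent detections per working trap-night into the power calculation, repeat it at the lower Poisson limit, and budget pairs for box trapping if the gap holds.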